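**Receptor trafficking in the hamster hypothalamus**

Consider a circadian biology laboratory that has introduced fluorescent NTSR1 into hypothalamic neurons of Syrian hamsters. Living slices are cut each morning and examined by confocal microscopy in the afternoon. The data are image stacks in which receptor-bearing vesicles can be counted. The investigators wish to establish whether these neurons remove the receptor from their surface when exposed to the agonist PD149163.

The outcome depends heavily on the hours before imaging. Sectioning is thought to discharge stored neuropeptide, which can send receptors into vesicles during conventional recovery. The experiment then begins with a crowded cytoplasm and a depleted membrane, leaving less change to detect.

The remedy is to keep the receptors reversibly blocked until they are needed. Let slices recover for 30 minutes at 33 °C with 1 μM SR48692, and store them at room temperature with the antagonist still present. Move them individually into antagonist-free, carbogenated ACSF at 31–34 °C for imaging. After a reference stack, give 10 μM PD149163 and sample at quarter-hour intervals for an hour. Subtract each slice's reference count from its later counts.

So strong a stimulus can drive uptake even when some blocker lingers, though potency and onset measurements may be biased. The practice rests on modest experience in mice, and a new species calls for a pilot against conventionally recovered tissue. Other receptors need separate validation. Delta opioid receptors, for example, require suppression of electrical activity instead.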